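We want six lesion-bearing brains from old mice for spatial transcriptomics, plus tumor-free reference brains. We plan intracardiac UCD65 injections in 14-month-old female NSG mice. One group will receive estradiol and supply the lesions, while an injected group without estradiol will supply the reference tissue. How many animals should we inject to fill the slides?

A brain's expression map reflects whatever grew there. In aged NSG mice, UCD65 produces brain lesions in about four fifths without supplementation, despite estradiol driving its spread in young mice. Your reference brains would mostly contain tumor.

The unsupplemented group can therefore supply your lesions. Each usable brain requires survival, with probability about 0.65, and then colonization, about 0.8. Setting N × 0.65 × 0.8 = 6 gives roughly twelve.

Inject at least twelve without estradiol, set humane endpoints for body tumors in all of them, and take reference brains from age-matched, vehicle-injected mice.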